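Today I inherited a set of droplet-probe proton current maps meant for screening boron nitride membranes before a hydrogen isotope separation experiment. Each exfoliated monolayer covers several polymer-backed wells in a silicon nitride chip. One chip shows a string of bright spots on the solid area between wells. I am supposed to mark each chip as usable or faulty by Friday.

Calling those spots pinholes could condemn a good chip. Protons cross intact monolayers, and a wrinkle can carry them onward to a well, probably through water beneath it. I will image the coated chip by atomic force microscopy, taking in wells beyond the current map, and lay the spots over the ridges. If they follow a ridge to any well, they do not by themselves justify rejection. If they are unconnected, I will look for damage or leakage. Only flat support away from ridges and rims goes into my background. This pathway has little evidence behind it yet, so I need to see the connection.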